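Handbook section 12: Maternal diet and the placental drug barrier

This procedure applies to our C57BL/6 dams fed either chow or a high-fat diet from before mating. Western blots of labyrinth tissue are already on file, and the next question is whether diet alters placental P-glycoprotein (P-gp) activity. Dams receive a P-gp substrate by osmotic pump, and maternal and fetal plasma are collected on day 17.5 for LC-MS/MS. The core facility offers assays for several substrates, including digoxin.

1. Infuse paclitaxel to a verified plateau, starting near 3 µg/h for 48 hours. Being bulky and lipophilic, it responds strongly to placental P-gp.
2. Do not substitute digoxin, however well it performs in brain. Mouse placental P-gp sits between two syncytial layers, and narrow, poorly permeable drugs appear to slip past through the connecting gap junctions.
3. Dialyse both plasmas from each diet group, because their protein binding differs. Multiply the fetal-to-maternal concentration ratio by the fetal-to-maternal ratio of unbound fractions.
4. Include knockout or inhibitor controls, because other transporters may contribute.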